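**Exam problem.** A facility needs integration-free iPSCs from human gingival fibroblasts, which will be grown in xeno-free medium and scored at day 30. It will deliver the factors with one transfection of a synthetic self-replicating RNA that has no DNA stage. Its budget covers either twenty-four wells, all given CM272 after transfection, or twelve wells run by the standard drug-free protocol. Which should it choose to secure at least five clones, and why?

**Worked answer.** Insertion into the genome is the familiar concern, but an RNA with no DNA stage meets that requirement in either design. The important feature is that a single delivery must maintain itself for weeks, in cells whose state is being altered by a drug. If a drug strengthens the cell's resistance to foreign replication, it can remove the very thing it was meant to assist. Doubling the number of attempts then achieves little, because each fails for the same reason.

The synthetic RNA is the only source of reprogramming factors, and CM272 activates type I interferon response genes in fibroblasts. The larger design could thus produce fewer clones than the smaller, or none.

The facility should choose the twelve standard wells. With Sendai, another replicating RNA vector, adding CM272 after transduction can abolish colony formation, probably by antiviral restriction. This happens even though the drug helps episomal reprogramming and roughly triples lentiviral yields. Whether the synthetic RNA suffers equally is unknown, but total failure is plausible enough to plan for.

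Any test of the combination should be a separate pilot of three wells per arm, measuring OAS1, MX1 and MX2 after treatment, and vector RNA and viability during week one. Declining RNA in healthy cells would point to restriction. To use CM272 in production without integration, the facility should change to episomal plasmids.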